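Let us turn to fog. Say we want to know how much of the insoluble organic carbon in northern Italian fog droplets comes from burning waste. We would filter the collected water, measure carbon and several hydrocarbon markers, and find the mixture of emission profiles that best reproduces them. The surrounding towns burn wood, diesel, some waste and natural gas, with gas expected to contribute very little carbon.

Sources share markers, so their contributions are estimated together, and removing one can move the others. In Kathmandu Valley winter air, dropping gas, a percent or two of organic carbon, raises fitted garbage carbon by around half with almost no change in fit statistics. We cannot assume the same for fog, but a similar response would leave our waste figure looking firmer than it is. So include gas, refit with only gas removed, and compare every source. When the differences exceed the model's uncertainty, publish both answers.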